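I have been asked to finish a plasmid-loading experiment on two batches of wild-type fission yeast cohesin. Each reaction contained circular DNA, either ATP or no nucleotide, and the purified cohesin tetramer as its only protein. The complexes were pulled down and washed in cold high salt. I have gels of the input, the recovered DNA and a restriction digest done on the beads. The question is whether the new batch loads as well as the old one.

Before I call this DNA loaded, I should ask what else could hold a circle through those washes. The candidate is the gripping intermediate, in which nucleotide-bound cohesin and its loader enclose DNA before it enters the main ring. That state builds up when hydrolysis is blocked, as with ADP·BeF₃ or a Walker B mutant. It survives cold salt and releases linearized DNA, so it passes both standard tests. Clearing it takes a long, warm incubation in high salt, such as 60 minutes at 32°C.

However, that enclosure lies between the loader and Smc3, and these tubes contained no loader. The channel cannot have formed, so I have no reason to add the incubation or repeat the experiment.

I will use the gels I have. For each batch, I will divide recovered DNA by input, allowing for the fractions run, and subtract the no-nucleotide value. I will check that cutting released the plasmid and that similar amounts of cohesin were captured. Then I can compare the batches directly.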